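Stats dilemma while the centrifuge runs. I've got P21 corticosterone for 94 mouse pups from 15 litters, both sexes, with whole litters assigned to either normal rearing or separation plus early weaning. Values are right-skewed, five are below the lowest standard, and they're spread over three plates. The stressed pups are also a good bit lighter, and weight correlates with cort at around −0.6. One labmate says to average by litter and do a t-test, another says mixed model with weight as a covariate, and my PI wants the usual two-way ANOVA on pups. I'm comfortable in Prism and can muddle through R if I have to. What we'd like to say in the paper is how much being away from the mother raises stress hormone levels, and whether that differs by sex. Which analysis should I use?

Use a mixed model on log corticosterone, without weight. The treatment probably lowers weight, so adjusting could remove part of the effect you want. The pup-level ANOVA overstates your evidence because you assigned 15 litters.

In R, with lmerTest, fit `lmer(log(cort) ~ rearing*sex + plate + (1|litter), data=d)`, with plate as a factor. Use emmeans to report the fold change and 95% CI. The interaction tests the sex difference.

Rerun the five low samples less diluted if possible. Otherwise, substitute half the lowest standard and check that using the full value gives the same conclusion. Also confirm that both groups appear on each plate.

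A t-test on litter means of the logs is a sound Prism cross-check. Attribute the effect to separation plus early weaning, since your design can't distinguish them. Check the weaning diet too: low-protein recovery gel alone can lower weight and raise cort, so if you used it, report combined separation and nutritional stress. Plot cort against weight within group and sex. A rise confined to underweight pups suggests a nutritional contribution without proving it.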